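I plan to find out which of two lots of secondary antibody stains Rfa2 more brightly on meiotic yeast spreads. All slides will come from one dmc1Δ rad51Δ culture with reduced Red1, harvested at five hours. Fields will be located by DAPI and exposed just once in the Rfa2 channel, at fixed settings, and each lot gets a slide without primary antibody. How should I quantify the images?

Bleaching is the usual worry, but one identical exposure per field treats both lots alike.

The obvious readout is a whole-nucleus sum, and sums mislead when several contributions are credited to just one. Scoring rehydration as drink minus urine, for instance, counts water lost in stool as water retained. In your strain, RPA can collect in large DAPI-poor clumps, which become commoner with less Red1 and form even in non-resecting rad50S cells. A resection study would need separate clump scores, that control and a Southern blot.

You, however, are asking how brightly two reagents label the same material. Clumps may well be there, but both lots sample the same population, and clumped Rfa2 is still Rfa2. Outline whole spreads, sum the intensity, subtract each lot's no-primary background and choose the brighter lot.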